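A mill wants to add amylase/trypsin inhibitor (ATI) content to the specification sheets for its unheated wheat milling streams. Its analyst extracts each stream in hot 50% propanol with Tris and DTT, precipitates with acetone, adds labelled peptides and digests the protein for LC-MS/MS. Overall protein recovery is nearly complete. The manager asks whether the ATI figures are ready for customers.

**Which extraction should the analyst run before reporting?** Extract 50 mg twice with 0.5 mL of 50 mM ammonium bicarbonate, pH 7.8, for 30 minutes at room temperature. Expect higher totals, especially more 0.19, 0.53 and WASI, with CM types changing little.

**Why is the protein recovery misleading?** The salt-soluble ATIs are too small a fraction for their loss to show. Labelled peptides cannot correct that loss either.

**Is the improvement certain?** No, findings vary among laboratories. Compare both workflows on replicate portions of representative streams, inhibitor by inhibitor.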